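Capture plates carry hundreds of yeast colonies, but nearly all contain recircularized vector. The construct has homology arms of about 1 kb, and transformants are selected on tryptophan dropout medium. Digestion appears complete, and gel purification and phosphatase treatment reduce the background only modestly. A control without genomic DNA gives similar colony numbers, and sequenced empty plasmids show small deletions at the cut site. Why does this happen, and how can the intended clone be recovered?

The yeast is almost certainly closing the vector by nonhomologous end joining, which explains the small deletions and the background without genomic DNA. Cells can process dephosphorylated ends, and tryptophan selection accepts any closed vector.

Repeat the capture in a dnl4 deletion strain, which blocks this pathway while preserving homologous recombination and lets you keep your construct. Alternatively, insert a pADH1-URA3 cassette between your arms, linearize between promoter and gene, and plate a ura3 host on tryptophan dropout with 1 mg/ml 5-FOA. Reclosure restores URA3 and kills the cell, while capture removes the cassette. pCAP03 with 50 bp hooks also counterselects, but short hooks can fail on GC-rich targets. Either way, the vector-only count should fall sharply. Cutting the genomic DNA just outside the homology regions with restriction enzymes or Cas9 also improves capture.

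Your existing plates may already hold the clone. Screen 200 to 300 colonies in pools of ten with an internal PCR, then confirm both junctions in individual positives and sequence the rescued plasmid.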